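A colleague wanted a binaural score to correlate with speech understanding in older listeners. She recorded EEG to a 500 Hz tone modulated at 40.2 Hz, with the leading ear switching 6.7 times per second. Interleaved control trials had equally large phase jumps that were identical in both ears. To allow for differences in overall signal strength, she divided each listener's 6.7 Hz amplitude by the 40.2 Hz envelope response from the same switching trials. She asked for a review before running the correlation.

The denominator should come from the control trials. The brain's response to each switch is not sinusoidal, so it contains energy at multiples of 6.7 Hz, and the sixth multiple is exactly 40.2 Hz. Her score may therefore divide the binaural response partly by itself. Longer epochs cannot separate two components at one frequency.

An envelope response A and a harmonic H at relative phase φ give a measured amplitude of sqrt(A² + H² + 2AH cos φ). A small harmonic shifts the value by about H cos φ, which can vary between listeners and distort her correlation. Although an isolated phase change can briefly suppress the envelope response, she should expect a modest increase with regular switching at these settings.

The review recommends these steps.

1. Keep the interleaved controls, since their jumps match the disruption within each ear.
2. Cut epochs containing whole switching cycles, such as 28 switch intervals, and average the complex spectra before taking magnitudes.
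3. Plot all multiples of 6.7 Hz in both conditions. Switching peaks at 33.5 and 46.9 Hz suggest that related energy also lies at 40.2 Hz.
4. Compare those peaks with the difference between conditions at 40.2 Hz. They can look trivial beside the whole response and still be large enough to explain that difference. Do not subtract their magnitudes, because phase matters.
5. If the sizes are similar, treat overlap as plausible and use only control trials to measure envelope encoding. Assess recording quality from nonharmonic noise bins and artifact rejection rates.
6. For future recordings, modulate at 80.4 Hz, where the harmonics have largely faded.

The frequencies certainly coincide, but this has not been directly shown to cause the increase. Periodic modulation of the envelope response could also produce neighboring peaks. The evidence covers few recording setups, so she should check the direction in her own data.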